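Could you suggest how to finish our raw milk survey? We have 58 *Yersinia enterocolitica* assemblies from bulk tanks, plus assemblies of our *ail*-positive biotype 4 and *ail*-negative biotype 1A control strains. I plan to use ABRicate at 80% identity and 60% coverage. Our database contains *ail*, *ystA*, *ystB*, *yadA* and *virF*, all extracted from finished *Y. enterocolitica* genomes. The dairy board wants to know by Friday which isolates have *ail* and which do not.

Your *ail* reference comes from *Y. enterocolitica* itself, and that makes a routine screen suitable. Trouble arises when a database represents the gene with a distant version from another species. That is the likely reason why stock VFDB, at your thresholds, can miss every *Y. enterocolitica* carrier while still detecting other virulence genes and *Y. pseudotuberculosis ail*. In that situation, the calls have to be recovered by annotation or a better reference. Your database has no such mismatch, so go ahead as planned.

1. Check assembly size, contiguity and contamination as usual, and set aside any genome that fails your normal limits.
2. Confirm that your database appears in `abricate --list`, and note its date and the source accessions.
3. Run the survey isolates and both controls together, selecting your database with `--db` and setting `--minid 80 --mincov 60`.
4. Read the controls first. The biotype 4 strain should give an *ail* hit, and your biotype 1A strain should not. If either behaves otherwise, resolve that before interpreting the batch.
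5. Build the table with `abricate --summary`. With the controls passing, score qualifying hits as present and blanks as not detected.
6. Scan the other columns for consistency. Isolates with *ail* usually have *ystA*, whereas biotype 1A typically has *ystB*. Inspect any assembly with *ystA*, *yadA* or *virF* but no *ail*. Missing plasmid genes in an *ail* carrier are unsurprising, because the plasmid can be lost in culture.
7. Report the counts with the software version, database details, thresholds and control results.

You do not need to delay the report to annotate the whole collection. Just avoid translating "no *ail*" into "safe" or assigning biotypes from this gene alone. Some biotype 1A strains carry it, and the clinical role of that biotype is unsettled.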